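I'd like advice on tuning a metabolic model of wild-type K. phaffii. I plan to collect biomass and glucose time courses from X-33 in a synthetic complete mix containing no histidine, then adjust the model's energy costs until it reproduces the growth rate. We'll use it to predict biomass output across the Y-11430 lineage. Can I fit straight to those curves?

That fit could build one strain's handicap into every prediction. Leaving histidine out of this medium slows X-33, and your model could misread the shortfall as an energy cost. Collect replicate curves for X-33 and Y-11430 with and without histidine, fitting ln(biomass) against time only in exponential growth. For an X-33 model, use supplemented data unless histidine makes no difference, and allow for its uptake. Even then, X-33 has over 70 mutations that its ancestor lacks, so calibrate your wild-type model on Y-11430.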